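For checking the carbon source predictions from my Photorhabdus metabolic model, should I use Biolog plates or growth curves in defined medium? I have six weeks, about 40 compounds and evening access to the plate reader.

I'd use growth curves in defined medium, because your model presumably predicts biomass production, whereas Biolog can score respiration without growth. Forty compounds is manageable, and evening readings are enough for yes-or-no calls.

1. Spend the first two weeks establishing growth at 28 °C in M9 with glucose, trace metals and vitamins, including nicotinate. Photorhabdus may not use M9's ammonium, so also try replacing it with glutamate or 0.05% casamino acids. Keep amino acids low, since they also supply carbon, and match the model's medium to your recipe.
2. In weeks three and four, run three independent cultures, each on its own plate with duplicate wells. Use 150 µL per well, neutralized substrates at about 60 mM carbon, and washed cells at an OD600 of 0.05. Include glucose, no-carbon and uninoculated controls.
3. Shake the plates in a humid box, reading at inoculation and every evening for four days. Score against the no-carbon control, and use overnight kinetic runs if you need rates.
4. Keep the last two weeks for mismatches. Subculture weak positives, and retest negatives at a lower concentration and with glucose added to check for toxicity.

Biolog PM1 and PM2A are better if you would have to buy most of the compounds, or if the defined medium still fails after two weeks. Check their coverage of your list and delivery time now, so that fallback stays open. Inoculate them in ammonium-free M9 salts with 0.05% casamino acids and dye, since the standard IF-0a fluid may inhibit Photorhabdus.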